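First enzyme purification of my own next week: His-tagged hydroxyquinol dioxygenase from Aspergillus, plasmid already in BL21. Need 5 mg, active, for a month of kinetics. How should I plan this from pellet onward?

Plan on one day for nickel purification and desalting, since activity can fade quickly in lysate. Start from 1 to 2 L induced overnight at 18°C, checking solubility on a small sample first.

1. Resuspend each gram of fresh pellet in 5 mL of 50 mM Tris pH 8, 300 mM NaCl, 10% glycerol and 10 mM imidazole, with lysozyme and DNase. Omit EDTA and protease inhibitor cocktail, as even cOmplete EDTA-free can suppress the related yeast catechol dioxygenase. Yours may tolerate it, so if you see proteolysis, compare activity in small lysates with and without it.
2. Sonicate in short bursts on ice and spin at 20,000 g for 30 minutes at 4°C.
3. Load onto 1 to 2 mL of nickel resin, wash with 20 column volumes at 25 mM imidazole, and elute at 250 mM. Save every fraction for a gel.
4. Desalt promptly into 50 mM Tris pH 7.5, 150 mM NaCl and 10% glycerol, then measure protein and activity.
5. Freezing may destroy activity, so test a thawed aliquot first. If it survives, flash-freeze single-use aliquots at 2 to 5 mg/mL and store at minus 80°C. Otherwise, store at 4°C and recheck activity each session.

If activity is low, incubate a sample with one or two equivalents of fresh ferrous salt in air, desalt and retest. Add gel filtration only if purity is poor.

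Hydroxyquinol oxidises rapidly, so prepare it fresh in mildly acidic solution, keep it on ice, and run an enzyme-free blank at every concentration.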